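**Testing whether a protein protects a short RNA site from PNPase**

A 3′ tail seems a natural place for polynucleotide phosphorylase (PNPase) to load before stalling at a bound protein, but this design can miss real binding. With the yeast pentatricopeptide repeat protein Dmr1 and Synechocystis PNPase in vitro, a 14-nt site with 2 nt upstream and 8 nt downstream binds in gel shifts yet is degraded. Removing both flanks gives at least partial protection. A 21-nt site with a 1-nt tail is fully protected, though it also seems to bind more tightly.

Why the flanks matter is not established. PNPase might start on the tail and push the protein off, or it might digest RNA that is only briefly bound, in which case a stronger site or milder digestion could matter more. The effect is not established for other proteins, other PNPases or 2–7-nt tails. Results differ between labs, so check it in your system.

**Setting up**

For a first test, end the RNA 0–1 nt after the site. Including the longest native motif is workable, though not proven better.

Incubate trace labelled RNA with 1.2 µg protein for 20 minutes on ice in 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. Add 0.2 µg PNPase for 30 minutes at 25°C.

Score full-length survival on a 20% denaturing gel against a lane with protein but no PNPase, since protein preparations can carry nucleases. Include one control with equal-mass BSA replacing your protein and another with nonbinding RNA. If RNA survives digestion in either, adjust the assay before claiming specific protection.

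**Mapping a boundary**

Mapping still needs a tail. One workable way uses a separate RNA with 9 nt upstream and 12 nt downstream. Preincubate as above with 0.8 µg protein in 14 µL of 50 mM Tris-HCl pH 7.5, 100 mM NaCl, 4 mM DTT, 2 mM MgCl₂ and RNase inhibitor. Add 0.3 µg yeast Dis3 for 30 minutes at 30°C. With Dmr1, Dis3 stops a few nucleotides downstream of the site.

**Checking your protein**

Compare PNPase digestion of otherwise identical RNAs with 0–1-nt and 8-nt tails.

- If only trimmed RNA survives, use it.
- If tailed RNA survives or leaves a protein-dependent fragment, keep it.
- Otherwise, confirm binding, then try a longer site, less enzyme or Dis3.

If you cannot compare, trim, and never reject a site on failed protection alone.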